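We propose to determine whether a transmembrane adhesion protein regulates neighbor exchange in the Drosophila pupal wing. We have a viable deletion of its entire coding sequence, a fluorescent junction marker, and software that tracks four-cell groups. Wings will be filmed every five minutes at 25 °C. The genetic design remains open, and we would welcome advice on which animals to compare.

Review: Residual protein is the customary objection, but deleting the whole coding sequence disposes of it. I am more concerned that the outcome is a contest, in which one contact grows at another's expense. Handicap all contestants equally and the winner may stay the same, however much the handicap matters.

Here the contestants are the old and new junctions, and the obvious choice, a homozygous wing, alters both. Exchange could proceed normally, leading you to discard a real regulator. Roughest can be missed this way in the retina, probably because relative adhesion decides which junction survives. For the wing this is a suspicion, which mosaics would test.

Use FLP/FRT to make small, marked clones of the same deletion. Record the genotypes of all four exchanging cells and those around them. Classify groups by whether the mutant cells are losing contact, gaining contact or surrounding the group, and whether one or both of a pair are mutant. Report the fraction of failed exchanges separately for each class, alongside wild-type groups in the same wing and groups in homozygotes.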